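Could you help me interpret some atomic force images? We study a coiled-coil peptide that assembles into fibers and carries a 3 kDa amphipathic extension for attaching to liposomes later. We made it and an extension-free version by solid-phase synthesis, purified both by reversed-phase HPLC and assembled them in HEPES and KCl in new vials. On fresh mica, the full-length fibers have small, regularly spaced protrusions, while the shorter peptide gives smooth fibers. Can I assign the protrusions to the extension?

A repeating feature that disappears with a deletion can be either the deleted segment or something bound to it. That matters when a membrane-binding protein comes out of cells, because host lipid can apparently stay attached through detergent, salt and columns and then imitate a domain. Your peptides were made chemically and assembled in plain buffer. They have never met a membrane, so there is no host lipid to extract or strip, and you can read the deletion in the usual way.

1. Confirm each peptide's mass and purity from its synthesis records, so that you know the extension is the only difference.

2. Scan both kinds of fiber at matching concentration, buffer and imaging force. Use independent assemblies and more than one tip, and rotate the scan direction to check that the protrusions stay with the fiber.

3. Compare the backbones. Similar heights between protrusions and similar overall shapes suggest that removing the extension has left the packing alone.

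4. Draw height profiles along the fibers and measure the peak-to-peak distances. Compare these with the repeat expected from your assembly model.

5. Estimate the volume of each protrusion above the backbone. Protein occupies about 1.2 nm³ per kDa, so one extension contributes about 3.6 nm³. Multiply that by the number of extensions expected at each repeat. Tip broadening greatly inflates the width of objects this small, so allow for it and treat the comparison as approximate.

6. Count protrusions per unit length for both peptides using the same height threshold, preferably with the sample names hidden.

The matched comparison matters most. If the backbones agree and protrusions of consistent, plausible size occur only on the full-length fibers, assign them to the extension and proceed to your liposome experiments.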